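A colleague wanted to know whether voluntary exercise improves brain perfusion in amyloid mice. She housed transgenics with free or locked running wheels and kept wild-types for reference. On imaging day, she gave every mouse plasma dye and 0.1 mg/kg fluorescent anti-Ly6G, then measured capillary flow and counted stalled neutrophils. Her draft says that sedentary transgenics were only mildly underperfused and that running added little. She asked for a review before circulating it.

Both conclusions need qualifying, because the label may have treated her mice. A dose of anti-Ly6G too small to remove neutrophils can still increase flow in amyloid animals, probably by making the cells less adhesive. Wild-types have little obstruction to clear, so the sedentary deficit is probably understated despite uniform dosing. If running also relieves stalls, the antibody could hide some of its benefit, although that extension needs testing.

She should record flow in the next cohort with plasma dye alone, score motionless dark cells as stalls, and inject antibody only afterwards. The exercise comparison should rest on those first recordings.

Support for the low-dose effect is limited, and findings differ between laboratories. She can check it by following the same vessels through her normal session after antibody or isotype control, then testing whether the response differs between groups.

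Meanwhile, the draft should describe all its values as measured after anti-Ly6G and leave the benefit of running open. She should not adjust them with another laboratory's correction factor.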